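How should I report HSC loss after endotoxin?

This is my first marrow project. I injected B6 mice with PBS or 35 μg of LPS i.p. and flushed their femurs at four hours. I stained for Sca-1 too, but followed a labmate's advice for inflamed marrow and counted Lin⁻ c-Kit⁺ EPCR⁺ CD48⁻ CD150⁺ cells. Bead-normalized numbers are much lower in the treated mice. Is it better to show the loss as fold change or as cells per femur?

Your gate requires EPCR (CD201) just four hours after LPS, when HSCs have markedly downregulated it. They can slip below your threshold without dying or leaving the bone. Your labmate is right that inflammation can raise Sca-1 on progenitors, but at your dose and time, in B6 mice, the Sca-1-based count seems to remain stable.

Go back to the files and draw identical live singlet, Lin⁻, c-Kit⁺ Sca-1⁺ and CD48⁻ CD150⁺ gates for all animals. Plot cells per femur, which is (HSC events ÷ bead events) × beads added ÷ share of the femur stained. Next to that, show EPCR intensity, percent positive, and EPCR⁺ and EPCR⁻ numbers, using a fluorescence-minus-one boundary. If the missing positives turn up as extra negatives, you have measured a marker change.

There is not much evidence behind that stability, so confirm that Sca-1 and c-Kit profiles look similar in your groups, and run a time course before extending the gate to other conditions. You could also add mice at 24 hours, when EPCR⁺ cells should have reappeared.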